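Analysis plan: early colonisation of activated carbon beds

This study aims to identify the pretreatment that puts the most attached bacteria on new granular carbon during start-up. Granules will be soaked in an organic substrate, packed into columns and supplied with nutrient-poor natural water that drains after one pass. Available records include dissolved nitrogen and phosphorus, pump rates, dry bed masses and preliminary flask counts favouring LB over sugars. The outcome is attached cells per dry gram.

Substrate selection will rest on cumulative mineral delivery. The flask counts will not decide it, because a fixed volume of water can run out of nitrogen and phosphorus and so favour LB. The same water, continuously renewed, may supply enough for adsorbed sucrose to support several times more biofilm.

1. For each element, we will calculate supply per gram as concentration × flow × time ÷ dry carbon mass, over eight days.

2. We will compare this with 1.2 mg nitrogen and 0.26 mg phosphorus, the demand for 10 mg substrate carbon at a molar C:N:P ratio of 100:10:1. These figures assume complete consumption and are probably high. If supply is comparable or greater, sucrose will be the primary treatment. If it is far lower, we will increase flow or let small flowing columns decide between sucrose and LB.

3. Each dry gram will be shaken in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature. Uptake will be calculated as the decrease in dissolved organic carbon concentration × volume ÷ dry mass. Acetate is excluded because it adsorbs poorly, and glucose because much of it washes off.

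4. Granules will be rinsed briefly, packed and run once-through, with the water providing both inoculum and minerals. Replicate LB-loaded and unloaded columns will run in parallel.

5. The primary comparison will be on day eight. Because the peak is only approximately known, we will also sample on days four and sixteen.

6. Cells will be released by sonication and counted by flow cytometry. A single sonication may miss more than half, so extraction will be identical throughout.

Any gain will be reported as a temporary, low-diversity enrichment, expected to disappear within about two months. Support for sucrose comes from one groundwater, and the LB columns will test whether it holds in ours. Conclusions will not extend to recirculation or water almost devoid of either element.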